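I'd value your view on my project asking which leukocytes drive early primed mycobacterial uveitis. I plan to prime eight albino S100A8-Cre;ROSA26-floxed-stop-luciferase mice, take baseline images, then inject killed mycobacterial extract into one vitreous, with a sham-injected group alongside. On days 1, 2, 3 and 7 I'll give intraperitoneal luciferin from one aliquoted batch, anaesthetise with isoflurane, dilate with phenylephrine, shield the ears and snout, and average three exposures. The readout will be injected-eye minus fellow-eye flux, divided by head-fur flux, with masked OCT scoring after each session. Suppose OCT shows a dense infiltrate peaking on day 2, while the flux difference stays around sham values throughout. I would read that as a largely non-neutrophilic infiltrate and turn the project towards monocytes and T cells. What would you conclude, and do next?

A neutrophil only contributes to your readout if it expresses luciferase, receives luciferin, has enough oxygen and ATP, and emits light that escapes the eye. Expression is the least worrying step, because S100A8-Cre marks most neutrophils and the ROSA26 reporter stays on after recombination. Albino animals, dilation and shielding reduce pigment absorption and stray light, while one luciferin batch limits variation between sessions.

Conditions inside the eye are less secure. Intraperitoneal luciferin must cross the blood-ocular barriers and diffuse to cells in the avascular vitreous. Inflammation probably improves entry, but nothing here shows that enough arrives during your exposures. The vitreous is also low in oxygen, and a dense infiltrate would consume more. Dying neutrophils lose ATP and stop emitting while still scattering light on OCT. Corneal haze, fibrin or a pupil bound by adhesions could further reduce the light collected. Several of these losses would be worst just when the infiltrate peaks.

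The calculation could then shrink whatever signal remains. Priming and inflammation can expand neutrophils in blood and skull marrow, raising the head-fur denominator. Fellow-eye subtraction removes shared background but cannot restore missing light, and sham eyes do not demonstrate that intraocular neutrophils are detectable. OCT confirms that material has accumulated without identifying the cells. A neutrophil-rich eye might well glow, but you have no positive control establishing that, and an infiltrate peaking two days after mycobacterial challenge could very plausibly be rich in neutrophils.

I would conclude only that inflammation occurred without a detectable rise in reporter signal. I am confident that the risk of a false negative is too large to justify redirecting the project, though unsure which loss would dominate. Next, I would collect injected and sham eyes from a matched day 2 cohort for flow cytometry, using CD45, CD11b, Ly6G, Ly6C, CD3 and a viability dye, examining dead cells too. Turn towards monocytes and T cells only if those counts show that neutrophils are a minority.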